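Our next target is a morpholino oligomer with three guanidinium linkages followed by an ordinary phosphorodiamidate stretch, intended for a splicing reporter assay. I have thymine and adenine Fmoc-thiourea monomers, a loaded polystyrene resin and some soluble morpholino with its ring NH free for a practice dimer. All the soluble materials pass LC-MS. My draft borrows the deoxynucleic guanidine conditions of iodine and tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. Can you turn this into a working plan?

The change that matters most is to use N-ethylmorpholine (NEM), in large excess, instead of TMP. The borrowed conditions suit primary amines. Your morpholino NH is secondary, and so is TMP, which competes for the carbodiimide even with four methyl groups around its nitrogen. Its adducts would be your chief side products, and lowering its loading would still leave it available to react. NEM is a mild tertiary amine that gives no stable guanidine adduct. Do not skimp on it, because the excess increases yield and leaves Fmoc attached.

Make the dimer first, treating these amounts, times and the wash as starting suggestions.

1. Take up 0.11 mmol of the morpholino amine in 2–4 mL of dry dichloromethane. Omit acetonitrile, since the thymine thiourea will not dissolve in the 3:1 mixture.
2. Add 0.12 mmol of iodine (30 mg).
3. Add 1–2 mmol of NEM (127–253 µL).
4. Add 0.10 mmol of thiourea last.
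5. Stir at room temperature, checking after 15, 30 and 60 minutes and onward until no thiourea remains.
6. Strip the solvent, extract into ethyl acetate, wash with aqueous thiosulfate, concentrate and purify.
7. Establish where the thiourea went. In neutral masses, the dimer is thiourea + amine − 33.99 Da, the urea from water is thiourea − 15.98 Da, and Fmoc loss subtracts 222.07 Da. The TMP adduct, at thiourea + 107.16 Da, should be absent.
8. Repeat on a small scale at about 5, 10 and 20 equivalents of NEM, and adopt the loading where the yield plateaus.

Stay with dichloromethane on the resin, because it swells polystyrene well and acetonitrile does not. Do the three guanidine couplings by hand, as precipitated sulfur can clog synthesizer tubing. Then move the washed resin to the instrument for phosphorodiamidate extension.

Experience is limited to short thymine and adenine stretches, so run a pilot before using other nucleobases or more than four guanidinium linkages.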